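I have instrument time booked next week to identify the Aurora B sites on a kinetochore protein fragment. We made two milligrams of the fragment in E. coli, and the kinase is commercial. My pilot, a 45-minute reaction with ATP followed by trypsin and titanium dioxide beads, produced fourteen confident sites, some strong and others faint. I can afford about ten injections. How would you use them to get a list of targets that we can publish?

Spend four injections on independent Aurora B reactions and four on independent reactions with the fragment and ATP but no kinase. Use the other two as blanks, one at the start and one between the groups, and run the kinase-free samples first.

Simply repeating the pilot would not show which phosphates Aurora B added. Bacterial preparations can produce real, high-scoring phosphopeptides on their own, and each may be identified in one run and missed in the next. Some laboratories find this and others do not, so your batch has to be tested.

Draw all eight reactions from that batch, spike equal β-casein into each before trypsin, and treat them identically through to the search. Count detections per site, pooling the peptides that cover it. Then extract peak areas from all eight runs, whether or not the peptide was identified, and normalise to casein.

Publish as targets the sites that recur with kinase and are either absent from controls or increased well beyond the replicate spread. Leave unchanged sites unattributed, and show both conditions for every residue.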